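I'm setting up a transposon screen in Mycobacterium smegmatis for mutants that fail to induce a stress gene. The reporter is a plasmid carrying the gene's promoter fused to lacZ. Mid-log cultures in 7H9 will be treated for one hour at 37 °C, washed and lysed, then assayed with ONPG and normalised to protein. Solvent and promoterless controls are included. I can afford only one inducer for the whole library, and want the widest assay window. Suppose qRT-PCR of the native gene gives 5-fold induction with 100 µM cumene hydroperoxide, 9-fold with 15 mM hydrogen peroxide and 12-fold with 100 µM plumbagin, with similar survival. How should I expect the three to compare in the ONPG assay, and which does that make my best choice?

The transcript ranking puts plumbagin first, hydrogen peroxide second and cumene hydroperoxide third. The ONPG signal, however, requires that message to become a large, folded, tetrameric enzyme during the same hour in which the oxidant is acting.

At transcription, extra plasmid copies could dilute a regulator and raise the baseline, but that should compress all three responses without obviously reordering them. Replacing the native message with lacZ also removes any contribution from native transcript stability, though nothing here suggests that this favours one inducer.

Translation is where the treatments are likelier to diverge. Hydrogen peroxide at 15 mM is a heavy dose, capable of stalling protein synthesis and damaging the iron-sulfur enzymes needed to make amino acids, few of which 7H9 supplies. Catalase may shorten the exposure, but recovery would still use up part of the hour. Plumbagin at 100 µM is also severe for a mycobacterium. It keeps cycling, generating superoxide, draining reducing power and attacking thiols, so its effects should last throughout treatment. In both cases, message could accumulate while yielding little active enzyme.

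Cumene hydroperoxide can damage cells too, but 100 µM is a modest, consumable dose, and I expect it to leave more protein synthesis intact. Similar survival does not argue against this difference, because cells can stop translating for an hour and still form colonies later. These cells are lysed before they get that chance to recover.

Washing should remove most residual oxidant and plumbagin colour, so interference in the cuvette is a minor concern. Normalising to protein corrects for yield, but that protein mostly predates treatment and will not reveal stalled synthesis. The solvent and promoterless controls would not reveal it either.

I expect cumene hydroperoxide to give the widest window, probably somewhat under fivefold, with the other two falling well short of their transcript ratios and in no dependable order. I would choose cumene hydroperoxide, confirming it with one small ONPG comparison of the three on the parent reporter strain before committing the library. I am only moderately confident, since the reversal is inferred from dose and chemistry and has not been measured in this strain.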